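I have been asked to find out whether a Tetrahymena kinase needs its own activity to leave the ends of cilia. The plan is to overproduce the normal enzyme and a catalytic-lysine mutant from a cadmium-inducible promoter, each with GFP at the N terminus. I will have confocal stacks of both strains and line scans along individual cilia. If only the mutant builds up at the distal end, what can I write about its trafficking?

Each scan records a fusion, so the mutation, the label and the amount produced can all shape it. An overproduced, weakened Tetrahymena kinase collects at tips with GFP but not with mCherry, while its active form favors the base with either. My matching wild type therefore cannot clear the label, and neither can extra clones.

I will remake both proteins with an unrelated monomeric fluorescent protein, keeping the promoter, linker, fusion position and strain. After checking that the new wild type is active, I will image all four at similar expression and compare base-to-tip profiles under each label.

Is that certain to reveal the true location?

No. Agreement makes a quirk of one label unlikely, though overproduction could still matter. Disagreement shows tag dependence without telling me which fusion is faithful. I would then try antibody staining of the untagged mutant at that expression level, alongside cells lacking the antigen, since background sometimes marks tips.

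I will order both new constructs now and write only about features that appear with both labels.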